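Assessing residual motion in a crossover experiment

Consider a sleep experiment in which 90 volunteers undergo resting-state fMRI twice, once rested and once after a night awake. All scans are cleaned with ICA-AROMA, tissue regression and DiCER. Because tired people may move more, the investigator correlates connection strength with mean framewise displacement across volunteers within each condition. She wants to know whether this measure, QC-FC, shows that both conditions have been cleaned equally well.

One value per condition cannot settle the question. ICA begins from a random starting point, so each execution removes somewhat different components. DiCER then builds its regressors from different residuals, enlarging the discrepancy. Even with around a hundred people, identical scans can yield mean QC-FC values about 0.1 apart. An apparent effect of condition could therefore come from the software.

The remedy is to replicate the processing. Freeze the sample, minimal preprocessing, atlas and DiCER settings, and decompose every scan about ten times under different logged seeds. Verify that the components change. Take each replicate through fresh tissue regression, DiCER, filtering and connectivity estimation, without pooling the matrices.

Within each replicate and condition, calculate the signed mean and median absolute QC-FC across edges. Tabulate the average, minimum and maximum of these summaries and of their differences between conditions. A difference that changes sign depends on the run. For sampling uncertainty, bootstrap the run-averaged difference, keeping each volunteer's sessions together.

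Evidence on the size of this variability is limited, so rely on the range you measure.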